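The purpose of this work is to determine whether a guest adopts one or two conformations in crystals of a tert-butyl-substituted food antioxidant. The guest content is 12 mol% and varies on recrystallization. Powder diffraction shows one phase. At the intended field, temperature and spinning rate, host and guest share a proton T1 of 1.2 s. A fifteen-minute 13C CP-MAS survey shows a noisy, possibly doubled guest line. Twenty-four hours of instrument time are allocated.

Each CP-MAS scan transfers polarization from protons to carbon, after which the protons must recover. A dilute guest contributes little per scan, so its visibility depends on how many scans the proton T1 allows.

When T1 runs to hundreds or thousands of seconds, too few scans fit into a day. Dry ball-milling with about 1.6 mol% anhydrous CuCl2 can then reduce it to the order of a second. Here it is already 1.2 s, probably because rotating methyl groups relax the protons efficiently. The survey is noisy because it was brief, and conventional acquisition on untreated material is appropriate.

1. We will pack the powder without additives or milling and keep the conditions under which T1 was determined.
2. We will check the magic angle and shift reference, then optimize matching, contact time and decoupling.
3. The recycle delay will be 1.3 × 1.2 s, or about 1.6 s, lengthened if the probe's duty limit requires it.
4. We will record eighteen one-hour blocks, totalling about 40,000 scans, and sum them after checking for drift. This should improve on the survey by a factor of eight or so.
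5. The guest region will be fitted with one-line and two-line models. Two environments will be reported only if the single line leaves systematic residuals and the splitting recurs in independent halves of the data.
6. The remaining time will go to other contact times, because areas reflect populations only when the sites cross-polarize similarly. Uncertainties will include noise, baseline choice and any contact-time dependence.
7. Assignment of the environments to conformers will be checked against calculated shifts or a single-crystal refinement, since different neighbours can also split a resonance.

If the fit remains ambiguous, we will report the smallest second component we could have detected and estimate the extra time needed.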